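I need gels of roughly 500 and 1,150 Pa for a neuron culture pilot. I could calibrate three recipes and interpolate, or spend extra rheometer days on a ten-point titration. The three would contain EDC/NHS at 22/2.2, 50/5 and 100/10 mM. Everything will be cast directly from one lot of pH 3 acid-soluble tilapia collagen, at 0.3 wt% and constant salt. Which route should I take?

Filling gaps between sparse measurements assumes that nothing surprising happens inside them. If a formulation responds irregularly to dose, the estimates miss without warning. This collagen does lose linearity at NHS:EDC ratios of 0.5–1, for reasons not understood, and there I could end up mislabelling both gels.

Dividing out my concentrations, though, gives 0.1 every time. At that ratio, without neutralization, stiffness increases steadily from about 150 to 1,500 Pa between 22 and 100 mM EDC. Both targets sit comfortably inside, so ten points would buy little.

I'll measure the three recipes at 37 °C after 24 hours and interpolate between neighbours as usual. I expect to land near 37 and 77 mM EDC, with 3.7 and 7.7 mM NHS.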